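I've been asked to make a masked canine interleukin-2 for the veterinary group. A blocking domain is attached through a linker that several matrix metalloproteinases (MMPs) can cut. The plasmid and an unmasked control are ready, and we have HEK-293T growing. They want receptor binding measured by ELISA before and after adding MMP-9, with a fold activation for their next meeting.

My first instinct is to transfect with marimastat as insurance. But HEK-293T expresses MMP-2, -11, -15, -16 and -17 and can unmask such proteins almost completely before harvest. Marimastat leaves residual activity, which would shrink my fold activation. For complete masking, I'll get a sequence-verified clone lacking all five genes and confirm normal production of the unmasked control. Evidence is thin and other labs' results are mixed, so I'll check my secreted protein: undigested binding, normalized to expression, should match a version with a length-matched 3C protease linker.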